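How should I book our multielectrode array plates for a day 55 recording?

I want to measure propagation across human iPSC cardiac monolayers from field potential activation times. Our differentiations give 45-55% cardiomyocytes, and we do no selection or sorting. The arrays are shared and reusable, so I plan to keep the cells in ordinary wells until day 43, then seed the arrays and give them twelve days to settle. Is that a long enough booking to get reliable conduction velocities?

The detail that stands out is that your unsorted cells would be 43 days old when you dissociate them. From roughly day 20 onward, such cultures tend to re-form as clusters with weak links between them. Twelve days is normally enough recovery, but it may not rescue cells lifted that late. Electrodes will register the resulting delays and missed beats just as a camera would, even if each cluster gives a good local signal.

Book the arrays from day 15 through day 55, and proceed as follows.

1. Once beating is coordinated, choose one transfer day between 12 and 18 for every group.
2. Treat with TrypLE at 37°C for about 5 minutes. Seed Matrigel-coated arrays in RPMI/B27 with 10 µM Y-27632. Seed some imaging dishes too, and keep some original wells intact.
3. Do all remaining maturation in place, and take no conduction measurements for the first 10 days.
4. On day 55, pace at 60 and then 100 bpm, where hidden defects may emerge. Every stimulus should produce an orderly sweep across the electrodes.
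5. Map calcium in the companion dishes, because a sparse grid can miss wave breaks. Look for intact fronts and connected branches in the amplitude image. At 100 bpm, select two equal regions at least 10 mm apart along the direction of travel, align the first peaks of their traces and calculate the correlation. Aim for at least 0.8, adjusting for noise using your controls.
6. Compare velocity and maximum capture rate with the intact wells, using the same optical method at the same age.

This timing guidance comes from one laboratory's optical work, so check your line with transfers on days 14, 18 and 24 and a single recording age. If the long booking is impossible, consider purified or commercial cardiomyocytes, which often form conducting sheets when plated later.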